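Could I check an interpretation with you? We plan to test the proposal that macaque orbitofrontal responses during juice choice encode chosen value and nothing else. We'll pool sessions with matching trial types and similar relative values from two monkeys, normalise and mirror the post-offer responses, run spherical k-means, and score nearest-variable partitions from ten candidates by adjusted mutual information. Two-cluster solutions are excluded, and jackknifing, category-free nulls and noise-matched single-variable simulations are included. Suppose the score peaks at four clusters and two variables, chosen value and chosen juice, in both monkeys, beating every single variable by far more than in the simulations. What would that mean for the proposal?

The first thing I would ask is whether your scoring could manufacture a second variable. After mirroring, a pure chosen-value population forms two opposite clouds. Excluding two-cluster solutions removes its natural description, and k-means must then subdivide those clouds, which could favour a pair of variables. However, your noise-matched single-variable simulations face the same handicap when run through that pipeline. An advantage far beyond theirs cannot reasonably be blamed on the exclusion, or on two variables simply offering more flexibility.

Pooling is another candidate, because chosen value depends on each session's exchange rate between the juices. Mixing very different rates could split one code into several apparent directions. You have matched trial types and kept relative values similar, though, so the remaining variation should mostly broaden the value clusters. It is hard to see why it would create a separate pair aligned with chosen juice in each monkey.

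I also considered neurons that encode value nonlinearly, since saturating or threshold responses might be assigned to another candidate. But chosen value typically rises towards both ends of the offer range, whereas chosen juice changes across the indifference point. With the usual spread of offers, similar values occur for both juices, and bending a value curve cannot make it distinguish them. Nor should mirroring invent that distinction, since it only supplies the opposite of a direction already present. Four clusters are just what two variables with both signs would produce.

I would therefore read that outcome as strong evidence against the proposal that these responses encode chosen value and nothing else. Chosen value would remain part of the account, alongside a distinguishable signal best described, among your ten candidates, as the identity of the chosen juice. The peak would not establish that those are the only two variables, but rejecting exclusivity needs just one more. With agreement across both animals and the controls you describe, I would be confident in saying so without further analysis.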